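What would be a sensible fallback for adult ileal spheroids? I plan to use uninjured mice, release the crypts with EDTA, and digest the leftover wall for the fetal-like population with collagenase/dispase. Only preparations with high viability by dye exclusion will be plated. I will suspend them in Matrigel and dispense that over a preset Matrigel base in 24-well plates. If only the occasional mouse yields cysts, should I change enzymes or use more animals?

Best answer: Harsh digestion is what most people would blame, but your viability check makes wholesale killing unlikely.

Look instead at what surrounds the cells when they enter the well. Having a surface underneath is of little use if they are held in a setting matrix above it. They cannot readily settle and flatten, and flattening may be the injury-like event that brings resting cells into growth. That last part is still a hypothesis.

Your base layer therefore leaves you with what is effectively direct embedding, which works for about one adult mouse in three with this digest. Because the well looks like a layered culture, you could easily believe that you had already tried attachment, and accept the failures as normal.

Change the order before changing enzymes or buying mice, and preferably from the outset. The cells must arrive in liquid medium and attach before any gel goes over them.

Keep your base, using 150–200 µL fully set at 37°C. Resuspend the washed pellet in EGF/Noggin/R-spondin medium containing no gel, and spread about 250 µL per well. After one hour in the incubator, carefully take off the medium and whatever has not stuck. Only now add 100–150 µL Matrigel. When it is firm, add 500 µL of the same medium with 10 µM Y-27632, and move to basal medium two days later. Duodenum seeded this way gives clear cysts from most or all mice at around day six, but pilot a few animals to check that ileum does too.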